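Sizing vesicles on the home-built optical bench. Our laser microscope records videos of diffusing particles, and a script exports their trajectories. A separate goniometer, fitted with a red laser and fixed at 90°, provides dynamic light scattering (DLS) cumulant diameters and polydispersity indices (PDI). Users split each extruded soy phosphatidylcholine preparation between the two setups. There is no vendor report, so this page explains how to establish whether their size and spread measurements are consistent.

1. Fit bin populations Nᵢ to the trajectories by iterative maximum likelihood, since finite tracks otherwise add false width. Initialise all bins equally, and finish when chi-squared for the mean squared displacement histogram moves by less than 1%.
2. Normalise with pᵢ = Nᵢ/ΣNᵢ, and add no scattering correction to the script. The microscope counts particles just as a commercial tracker does. Thin-shell intensity factors appear to trim both tails, commonly leaving relative variance around 40% short of PDI without bringing the means together. Mixed sizes can then pass as monodisperse.
3. Using bin diameters dᵢ, check m = Σpᵢdᵢ against the DLS diameter and RV = Σpᵢ(dᵢ − m)²/m² against PDI. A mean up to a fifth lower and widths within about 0.05 are normal.
4. Log both widths, with their weightings, across replicates, because uniformity should rest on both. Investigate large gaps with monodisperse beads and an aggregate check.
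5. Experience across instruments is limited. If you move the detector or change particle type, compare both weightings against DLS on several preparations before choosing.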